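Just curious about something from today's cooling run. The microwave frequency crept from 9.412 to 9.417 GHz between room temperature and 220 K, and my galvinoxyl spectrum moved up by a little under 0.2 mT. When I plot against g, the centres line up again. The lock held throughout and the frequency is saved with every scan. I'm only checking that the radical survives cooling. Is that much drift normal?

Yes, that is normal. A 5 MHz change is only about 0.05%, and it is typical of cooling, as the dielectric properties of the solvent and the temperature of the insert and cavity change. Near g = 2 the resonance moves by 1 mT per 28 MHz, so you would expect a shift of 0.18 mT, just what you saw. The centres lining up against g confirms that the frequency accounts for it.

For the survival check, carry on plotting against g with each scan's own frequency, and keep a few things in mind:

- The simplest test is to warm back to room temperature, retune and repeat the first scan with the same settings. A double integral within about 10% of the original, with the same pattern, means it survived.
- Peak height can change on cooling without any loss of radical, because the line widths and cavity Q change. The Curie effect alone raises the integrated signal by about a third at 220 K.
- Saturation often sets in more easily in the cold, so if the signal looks unexpectedly weak, try a quarter of the power. An unsaturated signal will halve.

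If the familiar galvinoxyl pattern is still there at 220 K and holds steady over a few scans, you already have good evidence that it tolerates the cold.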